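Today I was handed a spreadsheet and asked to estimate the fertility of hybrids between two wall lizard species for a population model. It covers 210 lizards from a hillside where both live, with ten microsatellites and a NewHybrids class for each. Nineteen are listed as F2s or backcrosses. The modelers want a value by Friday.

Before estimating fertility, I need evidence that these hybrids exist. With ten loci, chance allele sharing can get roughly a tenth of pure animals mislabeled, enough to explain all nineteen. My panel's rate could differ, so I'll simulate pure lizards from reference populations, classify them identically, and multiply the fraction miscalled by 210. Nineteen must clearly exceed that, and the same animals should hold up in Structure and in reruns on subsets. I'll request SNP confirmation too. Until then, I'll tell the modelers that these data support no fertility estimate.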